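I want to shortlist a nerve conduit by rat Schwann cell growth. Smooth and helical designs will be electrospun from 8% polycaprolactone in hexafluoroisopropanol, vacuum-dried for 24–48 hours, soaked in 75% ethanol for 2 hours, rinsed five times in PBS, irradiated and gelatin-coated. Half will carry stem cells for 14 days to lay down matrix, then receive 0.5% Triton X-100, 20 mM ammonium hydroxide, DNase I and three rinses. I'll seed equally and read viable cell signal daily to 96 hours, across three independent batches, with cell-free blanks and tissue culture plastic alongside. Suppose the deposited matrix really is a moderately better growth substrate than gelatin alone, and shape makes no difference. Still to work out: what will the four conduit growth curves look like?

Hexafluoroisopropanol is toxic and can linger in fresh fibres, but it is volatile and water-miscible, and polycaprolactone is rubbery at room temperature, so it escapes thin fibres readily. Vacuum drying, the ethanol soak and five rinses should leave too little to matter. Ethanol also wets the pores without dissolving the polymer and is removed by the PBS. Irradiation may shorten or oxidise some chains, but it affects all groups and precedes the gelatin.

Triton deserves more attention because only the matrix conduits receive it, and it adsorbs to hydrophobic fibres. Toxicity begins at roughly a few thousandths of a percent, so it needs several hundredfold dilution. Even with 10% carryover, the DNase step and three rinses give roughly a thousandfold to ten-thousandfold. Adsorbed detergent clears more slowly, but it desorbs during those steps, and serum proteins bind some of the remainder. Enough to cancel a moderate growth advantage is unlikely if the lumen is rinsed through. Ammonia washes out readily and barely hydrolyses the polyester at this strength, while traces of DNase should not harm intact cells.

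The matrix conduits could also carry background signal from the stem cells. However, lysed, rinsed cells retain essentially no metabolic activity, and matching cell-free blanks account for signal from the matrix or gelatin. Some gelatin will dissolve during the 14 days, but deposited matrix takes its place.

The four curves should therefore rise as two pairs. They will lie close together at 24 hours, perhaps with a small attachment advantage on matrix, and separate by about 48 to 96 hours. Smooth and helical matrix conduits will overlap moderately above the overlapping gelatin-only pair. That result would justify shortlisting the matrix treatment, with shape chosen on other grounds.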